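A hurried reader of a luciferase interaction screen might take the top-scoring protein pairs for the best binders. Some may merely be scarce. Scores are divided by expression controls, and because background need not rise in step with expression, the division favors poorly expressed pairs. Known or presumed non-binders reveal the true relationship.

Two genes that correlate in RNA sequencing may be equally deceptive. One scaling factor is applied to a whole sample, and genes that fail to follow it proportionally retain a shared trend. In both methods, an unverified correction creates the pattern.

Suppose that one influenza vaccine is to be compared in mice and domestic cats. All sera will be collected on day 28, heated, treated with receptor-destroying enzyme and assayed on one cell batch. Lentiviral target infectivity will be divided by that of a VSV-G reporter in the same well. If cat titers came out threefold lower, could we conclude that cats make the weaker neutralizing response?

One correction is being applied to unlike samples, and wherever the reference responds differently between groups, it can manufacture a group difference. VSV-G stands where the expression control and scaling factor stood. Should cat serum inhibit it, normalized infectivity would rise and cat titers fall, even with equal antibody activity.

For cats this is only a possibility, but it has a precedent. Ferret sera can neutralize VSV-G despite heat and enzyme treatment, for no known reason, while mouse sera do not. The alternative envelope RdPro is the starting choice for ferrets, and other species need both tested.

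Unlike the screen or the sequencing data, this assay needs no fitted correction, because its reference can be replaced. Titrate several pre-immune and immune cat sera against each envelope, scoring each against its own no-serum wells. If VSV-G stays near 100%, this objection disappears. If it falls while RdPro remains level, repeat the comparison with RdPro before ranking the species.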